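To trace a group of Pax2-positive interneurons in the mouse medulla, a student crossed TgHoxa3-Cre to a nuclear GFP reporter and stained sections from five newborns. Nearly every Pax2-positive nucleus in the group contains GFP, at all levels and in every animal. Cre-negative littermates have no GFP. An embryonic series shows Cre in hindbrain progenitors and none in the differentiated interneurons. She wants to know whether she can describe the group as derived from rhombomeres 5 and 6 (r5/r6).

The answer follows from how a nucleus becomes green. Cre removes a stop cassette in a progenitor, and all descendants inherit the active reporter.

Let p be the fraction of the group born within the driver's actual domain, and let e be the probability of recombination there. With no leak or late Cre activity, the expected labeled fraction is F = p × e. Since e cannot exceed 1, p must be at least F.

Trouble arises when F is low and the unlabeled cells are assigned to segments outside r5/r6. TgHoxa3-Cre reaches r5 and rostral r6 but leaves out caudal r6, so a group born in caudal r6 can give F near zero even when an r5 control is fully labeled. Resolving such a negative requires MafB-Cre, with its coverage of all of r6 verified in embryos.

In this experiment, however, nearly every cell is labeled. F is close to 1, which forces p close to 1. The driver's domain lies within r5/r6, and a gap in that domain can only withhold label. It cannot have produced this positive result. The student can therefore finish the ordinary analysis with the cross she has.

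1. She should count marker-positive nuclei at evenly spaced levels through the group, so that the sample represents the whole population.

2. For each pup, she should calculate F as the number of nuclei positive for both GFP and Pax2 divided by the number positive for Pax2.

3. She should report the five fractions and their spread, treating the animal as the replicate.

4. She should show the Cre-negative littermates and the embryonic series, which support the assumptions about leak and late activity.

She can then state that the group derives from the r5/r6 region. Her claim does not distinguish between the two segments, and it needs no additional driver.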